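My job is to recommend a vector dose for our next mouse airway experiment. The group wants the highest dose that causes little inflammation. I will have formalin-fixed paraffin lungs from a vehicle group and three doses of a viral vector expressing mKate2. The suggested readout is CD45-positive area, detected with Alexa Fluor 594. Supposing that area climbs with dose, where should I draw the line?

Before choosing a cutoff, I need to know that the climb would represent leukocytes. In mouse lung, mKate2 keeps fluorescing through paraffin processing, and Texas Red filters would collect it with the CD45 label. Apart from autofluorescence, I would be measuring CD45 area plus bright reporter area minus their overlap.

More vector is likely to mean more glowing epithelium. That alone could produce a convincing dose response and lead me to reject a well-tolerated dose. Subtracting the vehicle value wouldn't help, because those lungs have no reporter. Masking red epithelium could remove leukocytes lying within it.

So Texas Red stays with mKate2, and I'll try CD45 with Alexa Fluor 647. I'll take high-dose and reporter-negative sections, matched as closely as possible for processing and injury, through retrieval and every other step without antibodies. At the planned exposure, both should stay below my CD45 threshold. Signal only in the high-dose section would mean bleed-through, and signal in both would mean autofluorescence to address.

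I'll base the dose recommendation on the Alexa Fluor 647 areas, thresholded against those controls.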